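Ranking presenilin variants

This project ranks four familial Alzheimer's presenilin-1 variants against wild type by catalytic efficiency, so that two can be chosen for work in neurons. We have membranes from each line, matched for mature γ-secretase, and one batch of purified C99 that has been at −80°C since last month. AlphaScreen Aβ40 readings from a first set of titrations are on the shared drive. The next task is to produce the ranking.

Repeat the titrations with C99 used immediately after purification before ranking anything. Efficiency, Vmax/Km, is the slope at low substrate, exactly where stored C99 can give scattered or stepped signals despite a strong plateau.

1. Elute, neutralize and quantify the C99, then start all five titrations together in 0.25% CHAPSO. This provides a shared batch without freezing.
2. Read promptly. Aβ aggregates grow with time and probably inflate the signal by bridging beads.
3. Dilute samples below 5 nM C99 where Aβ remains measurable, and always match C99 in the standards, because it competes for the N-terminal antibody.
4. Serially dilute each variant's low-substrate reactions. Concentration multiplied by dilution factor must stay constant within replicate error. Synthetic standards miss the artifact, so they cannot substitute. If no range passes, purify again.
5. Fit passing data to v = Vmax[S]/(Km + [S]) and rank by apparent Vmax/Km for Aβ40.

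The storage effect rests on one laboratory's qualitative observation. The size and direction of the Km error are unknown, so do not assume it cancels between variants.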